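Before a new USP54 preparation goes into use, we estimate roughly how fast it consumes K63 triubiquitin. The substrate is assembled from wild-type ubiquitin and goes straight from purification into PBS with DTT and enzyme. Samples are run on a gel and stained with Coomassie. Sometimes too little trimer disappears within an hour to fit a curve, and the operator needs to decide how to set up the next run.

1. Plan on adding more enzyme, the usual remedy. Its weakness is that it can disguise impairment of USP54 by FlAsH when chains carry that label.
2. Note that these chains are unlabeled and meet stain only after electrophoresis. No dye can have slowed the reaction, so nothing needs rebuilding.
3. Raise the USP54 concentration until trimer loss is easy to measure, keeping early samples to define the curve.
4. Fit the remaining fraction to exp(−k_obs·t). Record the enzyme concentration too, since this apparent rate depends on it.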